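A pharmacologist would expect a second substrate outside cells to hasten drug export through the transporter OCT1. It can slow export instead, possibly by entering and occupying the transporter's inner face.

Likewise, extra detector antibody can weaken a test strip's line, probably by covering sites that the capture antibody needs. Both additions seem to crowd out an existing user.

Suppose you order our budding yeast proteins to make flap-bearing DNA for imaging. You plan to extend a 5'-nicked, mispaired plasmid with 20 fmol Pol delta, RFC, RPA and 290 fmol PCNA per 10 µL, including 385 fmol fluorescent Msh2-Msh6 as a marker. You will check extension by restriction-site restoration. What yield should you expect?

Your marker also binds a component that synthesis requires, inviting the same crowding. PCNA stands where the transporter or antibody sites stood, with Msh2-Msh6 as the possible rival to Pol delta. Expect very few flaps, even from perfectly good polymerase.

Whether or not competition is the mechanism, Msh2-Msh6 at about 1.3 per PCNA trimer nearly stops displacement through its PCNA interaction. A mutant that cannot bind mispairs does so too. Exo1 or Rad27 brings product back, but as mature DNA, which is useless for your purpose. We advise extending first and adding the marker afterwards. Before imaging, digest a sample and look for one normal fragment and one slowed by its flap.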